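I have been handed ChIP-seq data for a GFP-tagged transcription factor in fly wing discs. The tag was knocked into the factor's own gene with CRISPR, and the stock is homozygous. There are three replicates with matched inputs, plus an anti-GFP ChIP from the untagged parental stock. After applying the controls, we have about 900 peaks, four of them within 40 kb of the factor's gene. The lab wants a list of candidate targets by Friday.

Do those four nearby peaks need special handling? They would if the factor came from a BAC or fosmid that the control lacked. Reads from the extra copy align to the clone's source interval, where suspect peaks can accumulate despite controls. I would then exclude that interval and restore peaks only on independent evidence.

Here, though, the tag sits in the endogenous gene, so both stocks carry the same number of copies of the region. I will judge those four like any other peaks, check replicate agreement, and assign genes from the full list.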